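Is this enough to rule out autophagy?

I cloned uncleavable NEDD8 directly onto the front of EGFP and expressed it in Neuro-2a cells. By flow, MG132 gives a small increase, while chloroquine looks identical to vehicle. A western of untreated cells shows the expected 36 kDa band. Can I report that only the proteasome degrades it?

Not yet. Without a linker, that fusion barely glows in mammalian cells, so cytometry can overlook an entire pathway. Correct band size says nothing about brightness. Insert an eight-residue linker, which can rescue fluorescence and leave the protein short-lived. Next, treat your Neuro-2a cells with MLN7243 (10 µM, two hours) and calculate added fluorescence over added band intensity. Aim for roughly what a working destabilized GFP gives on the same western. Blot the chloroquine samples too, because even the linked reporter's fluorescence response to autophagy inhibition is unproven.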